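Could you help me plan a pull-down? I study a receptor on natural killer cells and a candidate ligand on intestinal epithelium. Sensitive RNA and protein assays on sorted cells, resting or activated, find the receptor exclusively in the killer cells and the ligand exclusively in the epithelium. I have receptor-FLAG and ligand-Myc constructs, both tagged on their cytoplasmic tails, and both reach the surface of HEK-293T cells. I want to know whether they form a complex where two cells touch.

Most people would start by mixing receptor-only cells with ligand-only cells, and that is the right choice for you. This design can mislead when the receptor normally shares a membrane with its partner and needs that local copy to capture one from a neighbour. Your sorted-cell data show that killer cells have no ligand of their own. One protein on each side therefore reproduces the natural arrangement, and you have no reason to build a second ligand version for coexpression with the receptor.

I would proceed as follows.

1. Transfect separate dishes with receptor-FLAG, ligand-Myc or empty vector.
2. After about 24 hours, detach the cells and plate receptor cells with ligand cells, densely enough for plenty of contact. Allow about 48 hours together.
3. In parallel, plate empty-vector cells with ligand cells to see whether ligand sticks to the beads. Plate receptor cells with empty-vector cells to see whether the Myc antibody recognizes anything else in the precipitate.
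4. Keep some receptor cells and ligand cells in separate dishes, and pool them only after lysis. This tells you how much binding happens in the extract.
5. Lyse everything in the same mild detergent, capture on anti-FLAG beads, and wash all samples alike.
6. Probe the starting lysates and the eluates for both tags. For samples containing receptor, express the eluted Myc signal relative to the eluted FLAG signal.

You have evidence for a complex between cells if the test culture gives more Myc per unit of receptor than both the pooled lysates and the culture lacking ligand, while the receptor-free sample stays blank. That would not by itself demonstrate direct binding or a function in the gut. If nothing rises above the controls, say that you did not detect association under these conditions, since short-lived contacts can be lost during washing.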